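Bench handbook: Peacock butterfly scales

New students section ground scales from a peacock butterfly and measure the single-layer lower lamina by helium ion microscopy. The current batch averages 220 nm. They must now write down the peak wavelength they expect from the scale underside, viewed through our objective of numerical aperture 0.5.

1. Compute the ideal peak as a baseline: 2 × 1.56 × 220/1.5, less 2.5% for the objective, gives 446 nm.

2. Add 40–80 nm and record roughly 485–525 nm, because laminae typically reflect as if 20–25 nm thicker than sectioned.

3. Do not recut merely because of a steady redward gap. Tilt and metal coating cannot explain it.

4. Check the correction locally, as agreement between laboratories is uneven. Fit an offset to paired sections and spectra at several thicknesses, then confirm it on fresh specimens.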